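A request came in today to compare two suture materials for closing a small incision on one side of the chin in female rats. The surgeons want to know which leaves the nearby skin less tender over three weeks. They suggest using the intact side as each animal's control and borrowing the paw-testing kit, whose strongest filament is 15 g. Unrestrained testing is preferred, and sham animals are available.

To reach the chin, I will need rats that rear and keep eating from my hand, which takes about 12 days of biscuit training. That choice determines the equipment. Thresholds during feeding run around 16–32 g, so both sutures could score 15 g and appear equally comfortable.

I will order a series of 1.6, 2, 4, 8, 15, 26, 33 and 40 g. The expected range rests on male rats from one laboratory, so I will verify it with three baselines in our females. Each run starts at 8 g, moving lighter after a quick withdrawal and heavier otherwise, until I have six responses around threshold. I then compute 10^(X + 0.20k), where X is log10 of the last force and k is Dixon's tabulated value.

I cannot assume the intact side stays fixed. It can rise after nerve surgery, and here that would falsely implicate a suture. I will judge each side against its baseline and shams, hold approved fasting and rewards constant, and watch for appetite differences between groups.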